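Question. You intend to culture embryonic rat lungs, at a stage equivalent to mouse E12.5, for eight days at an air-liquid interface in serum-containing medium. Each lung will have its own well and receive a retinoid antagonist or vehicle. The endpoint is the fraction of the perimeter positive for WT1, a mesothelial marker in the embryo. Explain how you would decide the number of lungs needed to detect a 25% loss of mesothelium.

Model answer. Pseudoreplication through shared medium is not a problem, since every lung is treated in a separate well.

The calculation does, however, assume that a label established in the animal still identifies the same cells after prolonged culture. When expression and cell identity part company, a measurement can be precise and yet describe the wrong thing. Replication reduces random error and leaves that mistake intact.

Here WT1-positive perimeter stands in for mesothelium. Gaps in staining would understate coverage, misplaced staining could inflate it, and a well-powered difference might be reported as cell loss when only expression had changed.

There is a specific reason for suspicion. In E12.5 mouse lungs grown this way for about a week, WT1, ALDH1A2 and KDR fail to match their embryonic patterns even without treatment, although ACTA2, TAGLN, EMCN and POSTN do match. The evidence is qualitative, the cause is unknown, and rat may differ.

I would therefore begin with a pilot of independent day-eight vehicle controls, stained in the same run as freshly fixed embryonic rat lung. If WT1 is usable, blinded scorers should find a reproducible outline in both, and I would take the mean and variance for the power calculation from those explants. If only the fresh tissue passes, I would neither call the cultures defective nor add lungs. I would validate a shorter culture or a lineage label, and calculate numbers from that.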